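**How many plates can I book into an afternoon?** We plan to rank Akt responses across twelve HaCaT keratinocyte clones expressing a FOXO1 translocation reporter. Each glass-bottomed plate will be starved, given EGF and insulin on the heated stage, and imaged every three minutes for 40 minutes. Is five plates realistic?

**Best answer:** Your whole recording falls just after an abrupt stimulus. Many pathways fire then, and an indirect sensor may respond to more of them than its name suggests.

This reporter has that problem in starved MCF10A cells given EGF plus insulin, where it takes about an hour to become Akt-specific. Even with Akt blocked, the signal rises before settling low, probably through other kinases. HaCaT may differ, but you risk inflated scores and a ranking that partly reflects something else.

Spend the first booking on one six-hour plate, with unstimulated wells and stimulated wells pretreated with vehicle or, separately, MK2206 and ipatasertib. Find when the rise under each drug becomes, and remains, negligible beside the vehicle rise. Score each cell's median from then on, provisionally over 90-360 minutes. If that window holds, book one plate per session and fit more clones onto it.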